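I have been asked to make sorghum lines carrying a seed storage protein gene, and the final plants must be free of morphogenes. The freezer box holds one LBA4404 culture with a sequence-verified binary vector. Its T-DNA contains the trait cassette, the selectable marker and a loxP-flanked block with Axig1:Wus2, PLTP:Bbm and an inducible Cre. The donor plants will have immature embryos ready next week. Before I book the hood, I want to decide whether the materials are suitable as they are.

Axig1 is a weak promoter, so I should check where WUS has to act. When the trait and morphogenes arrive in separate cultures, WUS must stimulate neighbouring cells that received only the trait. Axig1 can then yield nothing, and I would want a strong promoter such as PLTP. Here, though, everything shares one T-DNA. The cell making WUS is the cell that regenerates, and weak expression is enough for that. I will use the vector as supplied, induce excision as usual, and confirm by PCR that the morphogenes are gone.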